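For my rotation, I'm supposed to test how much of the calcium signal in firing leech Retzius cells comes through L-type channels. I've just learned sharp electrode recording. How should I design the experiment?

Compare calcium responses to identical spike trains before and after an L-type blocker in the same cell. Desheath the ganglion, iontophorese Oregon Green BAPTA-1 salt with negative current, and allow 20 minutes for diffusion.

Hold spontaneous firing down and evoke ten spikes at 10 Hz, one per pulse, every two minutes. After five stable trials, apply 10 µM nimodipine, protected from light, for 15 minutes. Check that spike number and shape hold, since a smaller or wider spike changes entry through other channels too. That may not happen in Retzius cells, so image the soma, where you record, and overlay spikes before and after drug. Finish with 200 µM cadmium to confirm dependence on calcium entry.

Aim for six ganglia each for drug and matched DMSO, from several leeches, and calculate the drop in background-subtracted ΔF/F, corrected for vehicle rundown. Call this the nimodipine-sensitive fraction, because invertebrate L-type channels can be less drug-sensitive and store release may amplify the signal.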